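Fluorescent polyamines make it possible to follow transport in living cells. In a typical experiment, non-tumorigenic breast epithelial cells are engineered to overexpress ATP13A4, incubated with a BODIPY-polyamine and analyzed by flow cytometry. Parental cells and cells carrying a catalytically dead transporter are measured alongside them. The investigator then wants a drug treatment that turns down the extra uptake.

Pretreat for 30 minutes with 10 µM methylglyoxal bis(guanylhydrazone) (MGBG), a spermidine analog that competes for uptake. Then label with 1 µM probe for two hours, wash and measure. The customary inhibitor, benzyl viologen, lowers native uptake in a breast cancer line but leaves these overexpressers about as bright as vehicle does, falsely suggesting that ATP13A4 contributes little. MGBG should dim the overexpressers while barely affecting parental or mutant cells. It is nonspecific, may block only partly and can harm overexpressers, so check viability. Evidence comes from one cell background, so pilot both drugs elsewhere.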